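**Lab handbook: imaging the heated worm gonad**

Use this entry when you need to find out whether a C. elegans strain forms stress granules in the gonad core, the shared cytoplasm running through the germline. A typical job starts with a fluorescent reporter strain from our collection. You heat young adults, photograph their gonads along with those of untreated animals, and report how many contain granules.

A quick test on worms from the warm stock incubator can make a normal strain look defective. Development at 24°C removes nearly all of the large-granule response in the core. Oocyte granules and hsp-16.2 induction survive, making the false conclusion look well controlled.

1. **Rear every group at 20°C from hatching.** This matters most, even though germline reporters are commonly kept at 24–25°C against silencing. Supply plenty of food and write down the measured temperature. Last-minute cooling is an untested substitute.
2. **Use a marker that works at 20°C.** Endogenously tagged TIAR-1 or CGH-1 staining removes the need for warm growth.
3. **Match ages.** Transfer mid-L4s some two days after plating L1s, then give them 18–20 more hours at 20°C so that all are comparable adults.
4. **Heat at 31°C for three hours.** Use sealed, seeded plates in a water bath for even heating without starvation. Hold controls at 20°C to measure background.
5. **Go straight to the microscope.** Granules are gone after about four hours of recovery.
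6. **Record core granules as large, small or none.** Calibrate sizes on heated and unheated pilots grown at 20°C. Skip perinuclear P granules, which exist without stress, and list oocytes separately because their requirements differ.
7. **Inspect the controls.** Large granules should occur in most or all heated wild-type cores and no more than about one in twenty unheated cores. When oocytes alone respond, check rearing records before adding heat. Check genotype too, as tiar-1 loss looks the same by CGH-1 staining.
8. **Flag unavoidable warm growth.** Expect under 10% positives, and add a control raised at 20°C to show that the assay worked. Empty cores do not prove that embryos are unprotected.

The mechanism is unknown, and the evidence does not cover other stresses, somatic tissues or brief warming. For those, run your own comparison against animals kept at 20°C.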